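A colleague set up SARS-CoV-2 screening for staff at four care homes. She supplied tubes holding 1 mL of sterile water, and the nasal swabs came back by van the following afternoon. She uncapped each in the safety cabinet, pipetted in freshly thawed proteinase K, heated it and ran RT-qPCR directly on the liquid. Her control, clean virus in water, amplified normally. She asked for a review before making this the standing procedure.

The most useful change is to move the enzyme addition to kit assembly. As written, nasal RNases work unopposed overnight, and she opens every specimen before it has been heated. Her control cannot reveal the degradation because it contains no nasal fluid.

Freshly thawed enzyme is unnecessary. Proteinase K remains active in water on the shelf, so she can issue 1 mL tubes at 0.4 mg/mL in nuclease-free water with a two-week expiry. Tris, detergent and other additives are not needed. Swabs go straight in and should be processed within three days. The caps then stay on through 37°C for 30 minutes and 75°C for 30 minutes, with infectious handling retained until her tubes and heater are validated.

If she continues without extraction, she must confirm that no protease activity survives, and accept signals two to three cycles later than with concentrated, purified RNA.

Any sensitivity gain over her current timing is unmeasured, and the stability evidence is slight. Approval should depend on holding tests with weakly spiked nasal fluid at van temperatures, followed by paired patient swabs.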